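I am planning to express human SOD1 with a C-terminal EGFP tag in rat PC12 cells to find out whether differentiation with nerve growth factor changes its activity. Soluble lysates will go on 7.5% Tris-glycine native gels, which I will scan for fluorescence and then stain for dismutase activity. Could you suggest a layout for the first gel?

Your lysates will also contain rat SOD1, which clears the stain but is invisible by fluorescence. In mouse NSC-34 lysates on these gels, host SOD1 runs too near this fusion for accurate densitometry. Rat cells need their own check.

Load equal amounts of transfected and identically treated untransfected lysate side by side. Overlay the two images, exposing enough to find faint fusion monomers. If no host band appears, fix loading or staining first. If host clearing reaches any position you will measure, try SOD1-tdTomato and recheck. If those positions stay at background, keep EGFP.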